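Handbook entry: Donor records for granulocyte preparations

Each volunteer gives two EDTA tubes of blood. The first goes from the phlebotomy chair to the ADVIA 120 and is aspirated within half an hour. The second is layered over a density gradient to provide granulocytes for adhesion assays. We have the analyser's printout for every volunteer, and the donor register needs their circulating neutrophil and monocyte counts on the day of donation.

1. Confirm which tube was measured. Dextran or density separation makes neutrophils release myeloperoxidase, so this analyser misreads some isolated neutrophils as monocytes. Our printouts come from the first tube, which held fresh, unprocessed blood, so that problem does not arise.
2. Review the quality controls and flags as usual, because ordinary instrument and sample faults remain possible.
3. Enter the automated neutrophil and monocyte counts as printed. No extra staining or correction is needed.
4. Label the entry "whole blood", so that nobody mistakes it for the composition of the granulocyte preparation.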